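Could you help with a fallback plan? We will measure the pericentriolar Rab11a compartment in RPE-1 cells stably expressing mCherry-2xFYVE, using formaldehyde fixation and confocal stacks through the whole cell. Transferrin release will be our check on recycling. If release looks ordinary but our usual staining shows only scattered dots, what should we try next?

Most people would fear missing a cluster beneath the nucleus, but your stacks cover that. I notice instead that every cell lives with a marker bound to its working parts. Anything applied to enable a measurement can shift the baseline. Urethane anaesthesia, for unknown reasons, slows the rhythm of degenerating mouse retinas while giving beautifully sharp recordings.

Your marker sequesters PI3P, so you might dismiss a compartment that you had removed yourself. In Balb 3T3 fibroblasts, such probes mimic Vps34 inhibition, dispersing Rab11a while transferrin release stays normal. Picking dim cells doesn't ensure protection.

For RPE-1 this is a suspicion, so next stain the parental line alongside cells expressing mCherry alone and the non-binding double C215S probe, with γ-tubulin marking centrosomes. If only the binding probe abolishes the cluster, measure probe-free cells and stain EEA1 after fixation.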